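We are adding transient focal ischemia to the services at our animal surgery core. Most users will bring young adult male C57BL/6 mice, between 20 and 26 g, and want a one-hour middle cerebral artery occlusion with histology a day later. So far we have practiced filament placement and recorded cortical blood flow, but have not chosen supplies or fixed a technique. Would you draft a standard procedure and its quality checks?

Build the procedure around uninterrupted common carotid flow. About one in two of these mice has no basilar supply to the posterior cerebral artery. The customary carotid ligature can therefore kill hippocampal and thalamic tissue as well, approximately doubling the injury. Entering through the common carotid saves some 10–15 minutes but loses the same essential flow.

Stock 0.23 mm filaments coated over 1.5 mm, because long coatings can plug the posterior artery's opening. Also require a temporary pterygopalatine ligature, or collateral blood will make the infarcts inconsistent.

Under anesthesia, with your approved analgesia, proceed as follows.

1. Gently retract the hyoid rostrally with a suture around its tip at the stylohyoid attachment.
2. Divide the occipital artery after ligating it, and draw the posterior digastric belly sideways to reveal the pterygopalatine artery and neighboring nerves.
3. Cut the external carotid between two distal ligatures.
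4. Close the pterygopalatine artery with a knot you can undo.
5. Feed the filament into the external carotid stump while holding its sutures taut against bleeding.
6. Stop at the abrupt Doppler decline and anchor the filament to the stump, keeping both common and internal carotids free of clips and ties.
7. One hour later, take out the filament, ligate the stump, and reopen the pterygopalatine artery.

Record three checks for each animal. Flow must decline by more than 80%, or the surgeon should review the tip position and pterygopalatine knot. Posterior sections should show an uninfarcted hippocampus and thalamus, which cortical Doppler cannot establish. If they do not, review coating length and carotid patency. Finally, report edema-corrected infarction as 100 × (C − S)/C, where C is contralateral hemisphere volume and S is surviving ipsilateral volume.

The evidence is thin and laboratories disagree, so audit your first series before offering the service. Revalidate for females and for other strains, weights, or durations.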